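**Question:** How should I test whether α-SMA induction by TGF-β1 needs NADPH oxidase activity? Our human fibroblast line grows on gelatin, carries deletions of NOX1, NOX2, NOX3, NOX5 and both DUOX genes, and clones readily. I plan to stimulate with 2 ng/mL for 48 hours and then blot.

**Best answer:** You would be removing one enzyme and judging by a distant outcome, which misleads if something else can supply the same signal. Blood stem cells in albumin medium, for instance, can shrug off inhibitors of interferon signalling, possibly because released cytokines substitute.

In liver stellate cells lacking NOX4, NOX1 can sustain high basal H₂O₂ and preserve activation, with its own expression flat while its partner p22phox rises. Reports are mixed, so anyone whose cells retain a second oxidase should check. Yours have none, and extra p22phox cannot make peroxide without a catalytic subunit.

An ordinary knockout will therefore do. Disrupt NOX4 with two independent guides, confirm protein loss, and compare with non-targeting controls, with and without TGF-β1. Lost induction supports a need for the oxidase, while preserved induction means this line can manage without it.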